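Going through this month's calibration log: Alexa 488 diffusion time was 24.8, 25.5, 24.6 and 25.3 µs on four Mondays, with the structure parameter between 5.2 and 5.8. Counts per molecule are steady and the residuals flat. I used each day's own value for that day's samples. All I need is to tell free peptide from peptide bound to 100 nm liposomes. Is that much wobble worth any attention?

No, that is a healthy calibration. Your values average 25.05 µs with a standard deviation of about 0.4 µs, or 1.7%, which corresponds to less than 1% in beam radius. A room temperature change of one degree shifts diffusion by 2 to 3%, enough to explain it. The structure parameter is always loosely determined, so 5.2 to 5.8 is also fine, and using each day's own calibration was right.

The difference you need to detect is far larger. A 100 nm liposome has a diffusion coefficient of about 4 to 5 µm²/s, so it should appear at roughly 2 to 2.5 ms on your instrument. A typical short peptide should be around 50 to 100 µs, giving a separation of at least twentyfold.

Go ahead with the binding measurements, which I would run this way:

1. Measure peptide alone to get the free diffusion time, and use a large lipid excess or sparsely labeled liposomes to get the bound time.
2. Fix both times and that day's structure parameter in a two-component fit, keeping your usual triplet term and letting the amplitudes vary.
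3. Collect about ten runs of 10 to 20 seconds per sample, so that an occasional aggregate spoils only one run.
4. Remember that amplitudes are weighted by brightness squared, so liposomes carrying several peptides exaggerate the bound fraction. That is harmless for a yes or no answer, but for an affinity you should correct for brightness or keep occupancy well below one labeled peptide per liposome.

I would only revisit the alignment if the dye's diffusion time moved by around 10%, counts per molecule fell noticeably, or the residuals developed a consistent shape.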